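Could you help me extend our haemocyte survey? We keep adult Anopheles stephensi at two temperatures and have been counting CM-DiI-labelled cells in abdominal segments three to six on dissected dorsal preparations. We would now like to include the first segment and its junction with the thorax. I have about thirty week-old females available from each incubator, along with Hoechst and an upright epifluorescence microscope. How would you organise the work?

Take the two new counts through the dorsal cuticle while each female is still intact. Cutting near the thorax lets CM-DiI into injured flight muscle, and haemocytes disappear against the resulting background, so your present routine would miss cells there.

1. Deliver about 75 µM CM-DiI plus 0.75 mM Hoechst 33342 in PBS with a fine needle, well away from the junction. Stagger the injections so that nobody has to leave specimens waiting for the microscope.
2. Allow 20 minutes of live incubation at 27°C, followed by cold anaesthesia.
3. Restrain the female on a slide with her back towards the lens. Shift the wings to expose the junction, taking care not to crush the thorax.
4. Record labelled cells inside the same anatomical limits every time, checking for nuclei wherever they show.
5. Only then dissect for segments three to six as usual.

In the first few females, recount the front regions after dissection. The drop within each animal estimates what cutting costs in your hands, for which there is no standard figure. Deep cells and those under heavy pigment may remain unseen, so make sure the view is equally clear in both temperature groups.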